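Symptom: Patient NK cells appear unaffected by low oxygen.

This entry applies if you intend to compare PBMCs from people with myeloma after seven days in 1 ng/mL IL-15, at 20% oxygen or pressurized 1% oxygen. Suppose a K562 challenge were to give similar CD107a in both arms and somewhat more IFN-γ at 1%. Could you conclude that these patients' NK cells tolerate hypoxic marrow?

Possible cause: The harvest may have come after the suppression ended. Healthy-donor PBMCs under these conditions have reduced CD107a and IFN-γ on day 3, then equal CD107a and higher IFN-γ by day 7. Patient cells may follow another schedule, and one late sample cannot distinguish tolerance from a passing deficit.

Check: Set up paired cultures from a few patients, with harvests on days 3 and 7. At each harvest, challenge with K562 for five hours at the culture's own oxygen level and subtract the signal in unstimulated wells. Plot both arms beside each patient's hypoxia/normoxia ratio, since a sinking control can pass for recovery.

Claims about killing need a target-death assay, because enriched NK cells can show normal CD107a after a hypoxic week and still kill poorly.

Action: If suppression is present early and then fades, move the cohort's harvest to day 3. If it persists, stay with day 7. If neither day shows it, report that no suppression of these two markers was detected at either time.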